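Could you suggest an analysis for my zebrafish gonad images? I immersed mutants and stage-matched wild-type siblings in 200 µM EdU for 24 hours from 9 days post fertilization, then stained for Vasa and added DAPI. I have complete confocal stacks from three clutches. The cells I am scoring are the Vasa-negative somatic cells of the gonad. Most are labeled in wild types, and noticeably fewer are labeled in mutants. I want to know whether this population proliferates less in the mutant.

Your EdU data suit this question. Immersion at this age can mislead when the target is the germ cells, which may stay unlabeled while multiplying beside well-labeled soma. Experience with that varies among labs, so check it against germ cell counts if you ever extend the project. You are scoring the soma itself, and your wild types show that these very cells incorporate the label. Proceed with the ordinary analysis.

1. Hide the genotypes, and outline each gonad consistently, excluding adjacent gut.
2. Apply one EdU threshold to all stacks, ideally set using larvae that received no EdU.
3. Count each Vasa-negative nucleus once, and calculate 100 × EdU-positive somatic cells / all somatic cells.
4. Compare genotypes using one value per larva, accounting for clutch, and report the difference with a confidence interval.

A consistently lower percentage means that a smaller share of mutant somatic cells carries DNA made during that day, which supports reduced proliferation. Describe it as a 24-hour labeling index, and show total somatic cell numbers alongside it.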